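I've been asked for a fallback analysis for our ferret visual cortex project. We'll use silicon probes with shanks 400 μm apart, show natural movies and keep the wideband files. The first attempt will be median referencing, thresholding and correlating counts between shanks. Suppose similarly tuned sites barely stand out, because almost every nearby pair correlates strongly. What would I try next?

What strikes me is that I'd be comparing counters immersed in the same conductor. Anything that jostles several counters past their trigger level gives them a set of identical entries. That raises their correlation and leaves less room for real differences to show.

Here the jostling would be background voltage spanning a few shanks. If a fraction c of events is shared, I'd see roughly c + (1 − c) times the true correlation. The floor rises, the contrast shrinks, and I might wrongly decide that tuning hardly matters.

Monkey arrays can suffer this at the same spacing, median already removed and waveforms unremarkable. I don't know that our probes do. So I'll compare ±0.5 ms coincidences with chance, the other site's rate times 1 ms.

If the excess is widespread, pruning a few channels won't help, and I'll whiten across channels before thresholding again. That means ZCA once, masking events over 3σ, taking a fresh covariance from the unmasked original samples, and transforming the entire record with it. I'll start at −6σ, inspect the waveforms, and see whether coincidences drop with rates intact before revisiting tuning.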